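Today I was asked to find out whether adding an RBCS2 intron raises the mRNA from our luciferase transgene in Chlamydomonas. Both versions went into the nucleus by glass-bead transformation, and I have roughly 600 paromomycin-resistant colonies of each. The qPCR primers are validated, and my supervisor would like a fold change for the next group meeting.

Resistant colonies are often mostly silent, with expressers ranging from under 5% to about 80%. Pooling blindly could bury an mRNA difference in background even while luciferase shows a gain. I'll therefore screen 160 random colonies per construct for activity first. If few express, I'll retest each construct's top five and extract their RNA, reporting a top-expresser fold change and, separately, the fraction expressing. The evidence is limited and labs differ, so I'll also run unselected pools to see whether mRNA tracks activity here.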